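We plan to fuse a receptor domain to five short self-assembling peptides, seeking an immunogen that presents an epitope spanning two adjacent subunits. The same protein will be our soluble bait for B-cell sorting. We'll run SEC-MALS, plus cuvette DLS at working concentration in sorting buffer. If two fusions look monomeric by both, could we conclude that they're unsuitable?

Best answer: Dilution on the column could break up complexes, but your cuvette measurement covers that. More interesting is that you would reject candidates on one property without testing their performance. That loses good candidates whenever they can succeed without the property. It can happen with these fusions, since apparent monomers may raise much higher titers than unfused antigen, with perhaps only slower receptor dissociation or longer lymph node retention as clues.

Your epitope, however, exists only where two subunits meet. A preparation that is predominantly monomeric in sorting buffer largely lacks the surface that your bait must display, however much antibody it might raise against other sites. Assembly is part of the job itself, so sizing is a proper requirement. Conclude that those two are unsuitable for this purpose, drop them, and continue with the three that assemble.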